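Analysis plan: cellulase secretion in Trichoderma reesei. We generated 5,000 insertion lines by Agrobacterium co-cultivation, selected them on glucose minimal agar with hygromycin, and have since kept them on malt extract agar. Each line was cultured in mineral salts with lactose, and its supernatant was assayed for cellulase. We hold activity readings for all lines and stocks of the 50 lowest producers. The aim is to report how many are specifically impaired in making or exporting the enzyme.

Reporting all 50 as cellulase mutants would count any line that simply starved. Minimal selection does not exclude auxotrophs, which may have been fed by bacteria and untransformed hyphae on the plate. That explanation is unproven, so we will test growth directly.

Their expected share of hits is their library frequency, multiplied by their chance of scoring low, divided by the hit rate. Starved lines almost always score low, so at our 1% hit rate, one auxotroph per thousand lines would supply a tenth of the hits.

We will isolate single spores on rich agar and verify that no bacteria remain. Equal numbers of washed spores will go onto separate rich, antibiotic-free selection and lactose plates, with parental controls, for a week. Lines thriving only on rich agar will be retested with amino acids, vitamins and nucleobases, pooled and then singly. Weakness everywhere will be recorded as a general defect, and failure only on lactose as a utilization defect.

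We will measure biomass and activity with and without supplements, report each class, and confirm genes by complementation.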